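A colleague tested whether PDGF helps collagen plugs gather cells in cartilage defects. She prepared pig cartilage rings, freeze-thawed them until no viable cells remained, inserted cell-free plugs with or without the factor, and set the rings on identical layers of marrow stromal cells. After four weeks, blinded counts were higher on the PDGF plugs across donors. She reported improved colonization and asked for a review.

Her reading is sound. Such counts can mislead when living cartilage erodes in culture and apparently releases its own chondrocytes, making the most degraded group look the most attractive. Reports of that effect are mixed, so anyone using living explants should check counts against surface damage. These rings, however, had no viable cells to release. Every colonizing cell came from the stromal layer, which both groups received equally. She can compare counts directly, with one value per ring and donor accounted for. Colonization is also the right word, since it covers arrival, attachment and proliferation.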